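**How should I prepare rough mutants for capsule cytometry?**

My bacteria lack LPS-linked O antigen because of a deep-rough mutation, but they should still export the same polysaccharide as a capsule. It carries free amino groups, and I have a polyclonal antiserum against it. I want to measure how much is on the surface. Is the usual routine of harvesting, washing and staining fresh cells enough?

Fix them before you wash, because live staining can make this loosely held capsule look scarce or erratic. After one gentle spin, shake the cells overnight at room temperature in PBS with 0.5% formalin, free of Tris, glycine and BSA. Then wash and stain. Avoiding aldehyde to spare the epitope is tempting, but polyclonal antibodies can still bind, and cross-linking through those amino groups probably keeps the capsule attached.

Evidence is limited to one polymer. Confirm on split cultures that fixation improves the signal without raising polymer-negative or preimmune controls.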